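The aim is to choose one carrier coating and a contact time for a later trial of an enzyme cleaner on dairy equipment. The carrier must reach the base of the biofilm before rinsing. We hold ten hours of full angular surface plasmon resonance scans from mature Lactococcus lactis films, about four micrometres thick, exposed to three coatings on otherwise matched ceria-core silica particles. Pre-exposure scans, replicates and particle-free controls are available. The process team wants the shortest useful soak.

The conventional choice would be the time at which the resonance angle rises, but this could overstate the soak or reject every carrier. Basal loosening can lower the angle for around eight hours even when particles are arriving.

We will therefore estimate arrival from minimum reflectivity, R, which increases with scattering or absorption near the gold. Local fits to unrescaled dips will give ΔR = R(t) − R(t₀), where t₀ is injection, and the control change will be subtracted. Waveguide tracking is excluded because that feature may vanish partway through.

The coating with the strongest, earliest sustained increase will advance. Its shortest candidate soak will be the time when ΔR exceeds control and replicate variation and stays there. That time and two longer ones will enter the cleaning trial, since arrival does not establish an effective dose.

Before these times are fixed, confocal imaging at each must confirm particles at the base. Restructuring can also increase R, and support for this readout is limited to one species and one kind of particle.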